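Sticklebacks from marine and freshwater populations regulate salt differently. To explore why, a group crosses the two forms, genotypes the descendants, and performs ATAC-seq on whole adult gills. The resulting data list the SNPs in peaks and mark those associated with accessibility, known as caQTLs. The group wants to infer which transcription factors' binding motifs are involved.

A motif change affects chromatin only where its factor is active. Consider a factor confined to the gill's ionocytes, whose open regions hold a fraction f of all caQTLs.

Suppose SNPs alter its motif by chance at rate b, while caQTLs in those regions do so at rate Eb. Across the gill, the caQTL rate is fEb + (1 − f)b. Pooled enrichment is therefore 1 + f(E − 1), which approaches 1 as f shrinks. Keeping only ionocyte regions restores E.

However, those regions probably contain more copies of the motif anyway, giving a local chance rate c. Dividing their caQTL rate by b would yield c/b even without any genetic effect. The controls must therefore come from the same regions.

The procedure follows. Define each cell type's regions using independent single-cell ATAC data from adult gill. Within each set, score both alleles and compare motif alteration between caQTLs and tested, non-associated SNPs by Fisher's exact test. Correct across motifs and sets, and retain a pooled test for widespread factors. Variants undetected in bulk remain out of reach.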